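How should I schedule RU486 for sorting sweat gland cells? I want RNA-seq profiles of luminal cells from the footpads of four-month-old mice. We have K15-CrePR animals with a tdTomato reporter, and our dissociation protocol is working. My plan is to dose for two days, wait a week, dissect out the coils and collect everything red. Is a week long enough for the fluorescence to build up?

Give RU486 daily on postnatal days 5 through 9, at a dose piloted for pups, and then wait until four months to sort. K15 appears to be luminal-selective while the glands are forming, but active in both coil layers later. Even two days of adult treatment can mark myoepithelial cells, so your red gate would mix two cell types, and contractile genes could appear to belong to the luminal profile.

Before committing to sequencing, section paws from some littermates at day 22 and stain for K18 and smooth muscle actin. In confocal stacks from each mouse, divide red myoepithelial cells by all red coil cells. You want a value near zero, with luminal labeling well above that in separately housed vehicle litters. If this fails, reduce the early dose or validate another driver. Repeat the staining at four months, including vehicle controls, to catch leak.

Not every lab finds the same selectivity, so test the age effect with your own reporter. An adult-induced pilot group should show red cells in both layers.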